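In people of European descent, population-averaged maps of Neanderthal ancestry from different callers (programs that infer ancestry) agree only weakly at tens to hundreds of kilobases. They agree well at scales above several megabases. Trusting one map's fine detail therefore treats map-dependent patterns as settled biology.

This matters when testing for selection. Widespread selection against introgressed DNA, acquired through interbreeding, makes its frequency correlate positively with recombination rate. The Neanderthal maps show this correlation at broad scales. At the finest scales, some show a negative correlation, and results can depend strongly on the probability threshold for calling an ancestry tract.

The likely explanation is that callers miss short tracts and detect ancestry more easily where low recombination leaves longer ones. Selection that later reversed to favor Neanderthal DNA could also produce the negative sign, though it would not explain the disagreement between maps.

Check your own maps with this workable recipe:

1. Compute ancestry frequency from both mean posterior probabilities and thresholded calls. This cheapest comparison can expose trouble but cannot exclude it. To test agreement, add a second caller on the same individuals.
2. Interpolate ancestry and recombination onto an even grid. Consider capping extreme recombination rates or log-transforming highly variable ones.
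3. Separate each chromosome's signals by scale with the maximal overlap Haar wavelet transform.
4. At each scale, correlate the maps' wavelet coefficients with each other and with those for recombination. Weight chromosomes by length, and estimate uncertainty by leaving out one chromosome at a time.

If different callers agree and the correlation with recombination holds across maps at your scale, proceed, remembering that callers can share a bias. Otherwise, first try restricting conclusions to scales that pass.

Before interpreting a negative fine-scale correlation, run your callers on hybrid genomes simulated without selection, using your recombination map. A negative correlation in the calls but not in the true ancestry demonstrates caller bias, so do not read yours as selection. If none appears, selection remains a candidate.

In one young swordtail fish hybrid population, the fine-scale correlation is weakly positive instead, though that too could be error. The reliable scale isn't established there, or for Denisovan ancestry, other human populations, newer callers or other species. In those cases, run the check rather than borrowing the Neanderthal cutoff.

For European patterns above several megabases, any one of the Neanderthal maps known to agree is adequate. True simulated ancestry and directly genotyped diagnostic markers in controlled crosses need no caller comparison, because no tracts are inferred. Elsewhere, find the scales at which your maps agree before you infer selection.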